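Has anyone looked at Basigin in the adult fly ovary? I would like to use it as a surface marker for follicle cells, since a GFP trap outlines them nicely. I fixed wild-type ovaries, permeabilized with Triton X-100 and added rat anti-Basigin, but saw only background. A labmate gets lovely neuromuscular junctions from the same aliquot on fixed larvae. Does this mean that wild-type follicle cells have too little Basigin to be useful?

You cannot tell yet. In larval epidermis, this antibody can give nothing after fixation even when neighboring junctions and neurons are bright. Your labmate's slides therefore do not validate a negative in another tissue.

The most useful change to try is staining before you fix. Tease the ovarioles apart and bathe them, still alive, in 1:100 primary in detergent-free saline for 15 minutes at room temperature. Do three 3-minute PBS rinses, then fix straight away with 4% paraformaldehyde for 18 minutes, rocking gently.

For subsequent washes, blocking and secondary, replace Triton with Tween-20, trying 0.3% first. The rat antibody is reported to need it, although Tween-20 alone does not bring back epidermal signal.

I cannot promise that this carries over to ovaries, as the evidence is qualitative and comes from larvae. Run both orders in both detergents, add a no-primary tube, and keep exposures equal. Only exposed epitopes will label, so remove the muscle sheath where you can. Finally, compare the pattern with your trap, because antibodies can clump proteins on living membranes.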